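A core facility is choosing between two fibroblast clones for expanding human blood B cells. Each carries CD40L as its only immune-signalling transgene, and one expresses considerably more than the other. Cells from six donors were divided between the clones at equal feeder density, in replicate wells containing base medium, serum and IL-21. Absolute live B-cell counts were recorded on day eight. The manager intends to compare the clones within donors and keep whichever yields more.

Each count arises from the cells seeded, multiplied by their net growth through division and death. Taking logarithms turns those multiplicative effects into sums.

In such cultures, the effect of CD40L can depend on IL-4, which tends to reduce survival most on strongly expressing feeders. Code IL-4 absence and presence as A = −1 and +1, and low and high expression as B = −1 and +1. A donor's expected log count is then

y = b0 + b1·A + b2·B + b12·A·B.

Subtracting low from high gives 2(b2 + b12·A). A single feeder ranking can therefore mislead when it pools wells with and without IL-4, or is carried from one condition to the other.

Here, neither the medium nor the transgenes supply IL-4. Every well has A = −1, so the difference reduces to one constant, 2(b2 − b12), which the manager's comparison estimates directly.

Proceed as intended. Average the log counts for each donor and clone, and take the six high-minus-low differences. Their mean ± 2.57 × SD/√6 gives a 95% confidence interval. Exponentiate to obtain the yield ratio, and keep the more productive clone.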